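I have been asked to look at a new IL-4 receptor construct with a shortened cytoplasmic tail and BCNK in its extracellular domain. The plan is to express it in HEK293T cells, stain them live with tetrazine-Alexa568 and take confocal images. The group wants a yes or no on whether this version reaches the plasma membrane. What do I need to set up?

My first thought is whether incomplete labeling matters. At one IL-4 receptor site on these cells, this dye reacts quickly for a minute or two and then slows so much that a five-minute stain marks only about a fifth of the copies. Results differ between labs, so anyone reporting absolute numbers has to check the labeled fraction in their own system against a brightness-calibrated reference.

But my answer is going to be a yes or a no. The staining is specific, and the dye does not have to mark every copy to show that the protein is on the surface. There is no count here for unlabeled receptors to spoil.

I will chill the cells, give them 1.6 µM dye for 5 minutes on ice, wash and image. Cells grown without BCNK will get the same stain and imaging settings to show the background. If the construct gives a clear membrane outline above that background, I will report that it reaches the surface, with no calibration.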